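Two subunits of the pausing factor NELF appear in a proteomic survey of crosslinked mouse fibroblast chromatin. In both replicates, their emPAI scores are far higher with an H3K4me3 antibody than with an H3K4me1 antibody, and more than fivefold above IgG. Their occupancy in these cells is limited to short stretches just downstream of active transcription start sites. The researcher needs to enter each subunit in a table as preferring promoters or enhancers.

Question 1. When can choosing the higher score give the wrong entry?

It can fail when the chromatin a protein covers lacks the typical marks of the element it is associated with. Polycomb proteins extend broadly around repressed promoters, over chromatin with similarly little H3K4me3 and H3K4me1. Their scores come out close, and PRC2 tends to slip onto the enhancer side. This is why PRC1 and PRC2 subunits are flagged by name.

Question 2. Does that reasoning apply to these two proteins?

It does not. They are restricted to short stretches at active start sites, so the fragments carrying them are rich in H3K4me3. Neither belongs to a Polycomb complex, and their wide margins fit their location.

Question 3. What should the researcher enter?

She should average the replicates, enter both subunits as promoter-preferring, and record mean emPAI(H3K4me3) divided by mean emPAI(H3K4me1) beside each. No warning is needed, because the marks on the recovered fragments faithfully represent the elements these proteins bind.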